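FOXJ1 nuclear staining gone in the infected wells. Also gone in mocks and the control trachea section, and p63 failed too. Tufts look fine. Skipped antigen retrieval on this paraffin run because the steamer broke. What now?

Repeat the stain on spare sections with heat retrieval, as skipping it is almost certainly the cause. FOXJ1 and p63 both usually need it after formalin and paraffin, while ciliary tubulin often stains without it. With the control trachea negative too, this run says nothing about whether infection affects FOXJ1.

You don't need the steamer, and I'd use a water bath.

1. Dewax and rehydrate as usual, using charged slides baked at 60 °C for an hour, since insert sections lift easily.

2. Preheat your usual retrieval buffer to 95 to 98 °C, measuring inside the jar. If you have no established buffer, compare 10 mM citrate at pH 6 with 10 mM Tris and 1 mM EDTA at pH 9. The latter often gives stronger nuclear staining but is harder on sections.

3. Heat the slides for 20 to 30 minutes, then let them cool in the buffer for another 20 to 30. Don't let them dry.

4. Wash, block and apply the primaries at your usual dilutions overnight at 4 °C. Try the control trachea and one mock first, with a no-primary control, before committing infected sections.

A microwave also works, with 15 to 20 minutes at a gentle simmer and the slides kept covered in buffer. A pressure cooker for about 3 minutes at full pressure is better for heavily fixed tissue, though more likely to detach membranes. Whichever you choose, process mock and infected slides together.

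If sections are scarce, you can usually rescue the failed slides. Image the tufts first, soak off the coverslips in PBS if the mountant is aqueous, then retrieve and restain for everything, because heating strips much of the bound antibody.

Should both nuclear markers still fail in the trachea, check any secondary or detection reagent they share, then try freshly cut sections. If p63 returns but FOXJ1 doesn't, try pH 9 and a fresh FOXJ1 aliquot.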